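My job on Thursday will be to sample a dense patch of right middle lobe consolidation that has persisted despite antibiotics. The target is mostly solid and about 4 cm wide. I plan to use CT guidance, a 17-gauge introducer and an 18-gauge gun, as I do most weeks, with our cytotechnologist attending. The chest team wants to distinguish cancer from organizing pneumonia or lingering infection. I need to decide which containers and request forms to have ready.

The report I should worry about is a convincing description of inflammation in someone who actually has cancer. Cores alone miss about a tenth of cancers in lesions this solid. A cell block from an aspirate drawn afterward catches around half of those, and about a third of its catches come with benign-reading cores. Good-looking tissue therefore will not excuse me from aspirating, though an unstable patient would.

I still need my three cores, since the block alone misses nearer three cancers in ten. After taking them, I can detach the gun and aspirate through the introducer with a 10 mL syringe. I need a pot of 10% formalin for the block, as well as the pot for the cores. Because infection is possible, I also need a sterile container without fixative for tuberculosis PCR and mycobacterial and fungal culture, plus a request for organism stains on the cores. I will agree minimum volumes with both laboratories on Wednesday.

I will prepare all three containers, treat malignancy in either pathology specimen as cancer, and recommend further workup if both are negative and suspicion persists.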